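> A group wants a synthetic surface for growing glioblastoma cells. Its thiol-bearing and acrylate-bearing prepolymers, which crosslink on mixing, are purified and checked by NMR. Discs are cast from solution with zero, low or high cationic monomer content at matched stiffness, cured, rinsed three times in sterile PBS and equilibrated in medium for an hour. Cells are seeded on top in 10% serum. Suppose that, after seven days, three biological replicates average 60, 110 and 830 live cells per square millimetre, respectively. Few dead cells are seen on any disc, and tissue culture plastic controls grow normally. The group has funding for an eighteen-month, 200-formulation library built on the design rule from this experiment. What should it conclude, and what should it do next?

The tempting rule is that positive charge helps these cells attach and grow, but let me trace what they actually land on. The prepolymers are clean by NMR, so dirty starting material is unlikely. Then they are mixed, and thiols add to acrylates. I know that reaction runs through thiolate and is promoted by bases, and amines or nearby positive charges can favour thiolate formation. The cationic monomer could therefore also control how completely each disc cures.

If so, the zero and low discs would retain more unreacted acrylate and unattached prepolymer. Does matched stiffness exclude that? It argues against a grossly failed cure, but equally stiff networks can hold quite different amounts of extractable material, and the NMR preceded curing. Three rinses and an hour in medium clean the surface, while larger or hydrophobic molecules can keep seeping out for days.

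Next come the cells. Acrylates react with cellular thiols and can kill them. Seeing few dead cells sounds reassuring, but cells killed on day one would detach, disintegrate or leave with medium changes and staining washes. By day seven, a toxic disc and a harmless, nonadhesive disc could look identical. The plastic controls never encountered disc material, so they cannot distinguish the two.

Serum proteins will also adsorb and may mediate the charge effect, but that would still give a usable rule in this medium. Unequal curing would not, because the library would spend eighteen months varying charge to solve a washing problem. Charge-driven adhesion remains quite plausible, and toxicity is only a risk, but these counts fit both.

I would conclude only that the high formulation supports more cells as currently processed, and hold the library for one short repeat. Compare the three formulations as prepared with discs whose leftover acrylates have been capped with a small neutral thiol and then exhaustively extracted. Alongside, expose cells on plastic to medium conditioned by each original formulation. If that medium is harmless and the ranking survives cleaning, build the library. If the low-charge discs poison the medium or recover after cleaning, fix the cure and derive the rule again.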